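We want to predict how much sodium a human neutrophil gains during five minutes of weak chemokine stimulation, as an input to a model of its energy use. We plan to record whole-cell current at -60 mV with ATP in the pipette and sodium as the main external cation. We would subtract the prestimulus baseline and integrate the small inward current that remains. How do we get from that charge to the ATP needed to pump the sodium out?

Collect the traces by amphotericin perforated patch, so that anion current stays out of the integral. The reason follows from what the amplifier adds together:

I(t) = I_Na(t) + I_anion(t) + I_other(t).

Subtracting the baseline removes only the constant parts. If the other currents are steady,

ΔI(t) = ΔI_Na(t) + ΔI_anion(t).

After conventional break-in, the last term is not zero. Neutrophils develop a "swelling-activated" anion current over minutes, even when the bath is slightly hypertonic. Anions leaving the cell produce inward current, just as sodium entering does. Gluconate reduces the term but still permeates about one-sixth as readily as chloride.

Integrating gives Q = Q_Na + Q_anion. Sodium entry in moles is |Q_Na|/F, where F is 96,485 C/mol. The pump exports three sodium ions per ATP, so

ATP required = |Q_Na|/(3F).

Each picoampere of stray inward current averaged over 300 seconds adds 300 pC, or about one femtomole of fictitious ATP demand. Contamination equal to the signal doubles the answer.

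The procedure is therefore as follows.

1. Obtain perforated access without swelling the cell, which makes the anion term essentially zero.

2. Account for NADPH oxidase. It often activates spontaneously in this configuration, and its current is not sodium entry. Use matched recordings with NMDG replacing external sodium to isolate the sodium-dependent response.

3. If you must dialyse instead, put gluconate in place of bath chloride and most pipette chloride. Maintain an internal ionic strength of 154 mM, as a threefold reduction roughly quadruples the unwanted current.

4. For those dialysed cells, add 100 µM NPPB externally and verify that the sodium response is unaffected. NPPB inhibits the anion current in chloride, whereas the case for it in gluconate comes from everyday practice.

5. Subtract the baseline, integrate the isolated sodium current over the five minutes, divide the magnitude by 3F and enter that value in the model.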